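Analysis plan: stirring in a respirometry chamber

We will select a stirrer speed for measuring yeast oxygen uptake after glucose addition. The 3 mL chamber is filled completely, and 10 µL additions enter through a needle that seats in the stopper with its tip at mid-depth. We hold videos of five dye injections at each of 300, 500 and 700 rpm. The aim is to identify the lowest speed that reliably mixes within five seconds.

A hasty analysis could approve a speed whose mean is below five seconds even though individual injections often take longer. We will therefore report every replicate alongside the mean and standard deviation.

Comparing speeds alone can also mislead when drops fall into an open vessel, because a few centimetres of fall can matter as much as doubling the stirring rate. Our needle discharges at a fixed point inside a full chamber. Nothing falls or rests on a surface, so the existing speed series is sufficient and no height series is needed.

For each video, we will calculate the standard deviation of normalised green intensity in the same image region, frame by frame. The last ten frames will define the fully mixed value, provided the trace has levelled off. Mixing time will run from injection until 95% of the approach to that value is complete.

We will choose the lowest speed at which all five injections meet the limit with a margin larger than their standard deviation. If none qualifies, we will test faster stirring.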